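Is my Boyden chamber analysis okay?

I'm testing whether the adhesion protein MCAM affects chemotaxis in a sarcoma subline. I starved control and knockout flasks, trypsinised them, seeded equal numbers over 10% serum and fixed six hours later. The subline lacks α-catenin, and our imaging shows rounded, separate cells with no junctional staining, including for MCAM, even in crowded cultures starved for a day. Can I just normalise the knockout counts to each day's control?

**Accepted answer**

Counts like yours come from breaking a culture into single cells and recording how many cross a membrane in a set time. That preparation causes trouble when the controls would otherwise be held back by junctions. Once separated, they can travel as freely as an adhesion knockout. In that case you would plate them densely and starve them on the membrane, allowing contacts to form before offering serum.

Your imaging settles the matter, though. This subline makes no junctions even after a day of crowding and starvation, so harvesting has removed no junctional restraint. Immediate seeding suits these cells, and your analysis is fine.

Average the replicate inserts for each genotype, divide the knockout mean by the control mean from the same day and treat each independent day as one observation. Summarise the log ratios with a confidence interval. As usual, check that viability and attachment are comparable, and include wells without serum to measure background. Describe the outcome as the effect of MCAM loss on individual cells migrating towards serum.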